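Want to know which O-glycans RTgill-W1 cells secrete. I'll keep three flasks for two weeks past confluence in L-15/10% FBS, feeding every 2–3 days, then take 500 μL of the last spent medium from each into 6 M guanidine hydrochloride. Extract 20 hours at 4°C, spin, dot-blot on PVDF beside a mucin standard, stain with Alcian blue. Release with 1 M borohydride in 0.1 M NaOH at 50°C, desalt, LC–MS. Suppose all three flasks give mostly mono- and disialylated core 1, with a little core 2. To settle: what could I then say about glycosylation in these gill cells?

Let's draw what goes into the guanidine. We're sampling spent medium directly, so each 500 μL contains 50 μL of bovine serum. That brings roughly 0.5 to 1 mg of fetuin, whose O-glycans are mainly mono- and disialylated core 1, with some core 2. Against that, we have only two or three days of secretion since the last feed, probably micrograms of glycoprotein at most. The cells would need to rival the serum to shape this profile, and they probably fall short a hundredfold or more.

Does anything cancel that background? Our mucin standard shows that staining works, but it contains no medium. All three flasks share the serum, so they would agree even if the cells secreted nothing. Once we release the glycans, identical bovine and trout structures are indistinguishable by LC–MS.

So we would most likely be looking at FBS glycans, and could say essentially nothing about the gill cells' glycosylation. We should wash the monolayers thoroughly, collect in serum-free L-15 for a day or two while checking viability, and concentrate that. Alongside it, we should process unused complete medium and a collection from a serum-exposed, identically washed cell-free flask. Glycans clearly above that background, or metabolically labelled by the cells, could then be credited to them.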